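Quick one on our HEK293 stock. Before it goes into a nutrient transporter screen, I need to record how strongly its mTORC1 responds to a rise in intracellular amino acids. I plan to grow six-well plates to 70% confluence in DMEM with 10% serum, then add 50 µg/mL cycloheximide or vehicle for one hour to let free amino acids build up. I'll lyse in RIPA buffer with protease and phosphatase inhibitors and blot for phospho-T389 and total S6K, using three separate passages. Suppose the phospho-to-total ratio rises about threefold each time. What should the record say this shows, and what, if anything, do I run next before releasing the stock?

We start with cells in full DMEM and serum, so amino acids are already plentiful and mTORC1 is partly active. At 70% confluence, crowding and exhausted medium are unlikely to matter. When we add cycloheximide, amino acids stop entering protein while uptake and proteolysis continue. The free pool probably grows, although some will leave through transporters, and we never measure how large the rise is.

During that same hour, we also stop replacing every short-lived protein. One is REDD1, which restrains mTORC1 through the TSC complex and turns over within minutes. Losing it could raise S6K phosphorylation without any change in amino acid sensing. Our vehicle wells experience neither effect, so they cannot tell us how much each contributes. That matters for a transporter screen, because a stock with weak amino acid sensing could still pass.

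From there, the signal is fairly safe. Cold RIPA with inhibitors should preserve T389 phosphorylation, and S6K is soluble, so we lose little with the pellet. Total S6K is stable enough that an hour without synthesis will not shrink the denominator threefold. Three passages would convince us that the increase is real, but each repeats the same ambiguity about its cause.

Blocking the increase with rapamycin would not help, since both routes run through mTORC1. Measuring the free pool would show accumulation without showing that it caused the signal. We need amino acids to be the thing we change, with translation uninhibited and serum constant.

Let's record that cycloheximide raises S6K T389 phosphorylation about threefold, with the amino acid contribution undetermined. Loss of a short-lived inhibitor is a credible risk, though unproven here. Before release, we'll withdraw amino acids for 50 minutes and restore them for 15, in dialysed serum throughout and without cycloheximide, and record refed versus starved as the stock's amino acid response.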